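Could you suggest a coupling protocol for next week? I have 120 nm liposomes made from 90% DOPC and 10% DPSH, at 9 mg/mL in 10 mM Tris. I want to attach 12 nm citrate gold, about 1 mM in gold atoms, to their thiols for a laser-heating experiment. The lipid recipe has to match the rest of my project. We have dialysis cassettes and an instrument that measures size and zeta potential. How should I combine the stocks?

Acidify your liposomes until they are positive before introducing them to the gold. At present, the phosphate on DPSH makes them negative. Your dilute buffer barely screens their repulsion of citrate particles, so direct mixing would leave most gold unable to touch a thiol.

Titrate the liposome stock with 1 M HCl, following zeta potential until its sign reverses. You may need to approach pH 2. Never acidify the colloid on its own, since it will clump within minutes.

For 440 µL of stirring gold, use 200 µL of acidified liposomes, delivered as 50 µL every three minutes. Continue stirring for two hours at room temperature, dialyze overnight against cold Tris, and verify that the pH has recovered. The gold stays attached once the acid is gone.

Size the product alongside both stocks. You want a Z-average about 15–45 nm above your bare liposomes, polydispersity around 0.2 or lower, and no free-gold or aggregate peak. Final zeta potential will not tell you whether this route worked. These amounts rest on limited evidence, so try neighbouring ratios before committing your batch.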